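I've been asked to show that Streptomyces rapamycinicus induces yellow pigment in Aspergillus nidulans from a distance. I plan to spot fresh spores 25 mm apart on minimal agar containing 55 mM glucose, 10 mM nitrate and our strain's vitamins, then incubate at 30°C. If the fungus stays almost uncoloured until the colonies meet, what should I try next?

What strikes me is that the source is small, while nothing much restricts the number of takers. When takers multiply around a limited supply, each gets less. Chemists see this in guanidine couplings, where a base that can also attack the reactive intermediate diverts it from the intended amine.

My scarce material would be the diffusing inducer, and the extra takers would be more fungal cells. Even minimal medium grows a mat on which induction is barely visible, possibly because each cell is underdosed, though a direct nutrient effect isn't excluded. I could mistake that for a need for contact.

So I would thin the fungus next. I'd pour agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. One 15 mm well would get the supplemented minimal agar for the fungus, and another would get M79 agar for the bacterium. With several spacings and a fungus-only control, I'd look at about day seven for yellow in the sparse hyphae facing the bacterium.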